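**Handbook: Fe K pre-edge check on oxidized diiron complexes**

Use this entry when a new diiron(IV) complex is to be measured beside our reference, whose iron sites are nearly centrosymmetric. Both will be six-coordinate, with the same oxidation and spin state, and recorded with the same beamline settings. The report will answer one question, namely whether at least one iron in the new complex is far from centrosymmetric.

A direct area comparison is sufficient. Extra candidates are needed when intensity is used to distinguish open from closed cores, because an asymmetric closed core with terminal hydroxide can rival open ones in calculations. This report asks only about local symmetry, and a large area means the same thing for either topology.

1. Calibrate the energy and normalize both spectra identically, so that their intensities share a scale.

2. Subtract the rising edge and integrate both pre-edges over the same range, so that processing does not create a difference.

3. Compare the areas with their uncertainties. Loss of inversion symmetry permits 3d–4p mixing, which adds intensity, but a difference within error does not demonstrate it.

4. Word the result for at least one iron, because the spectrum averages both sites and does not identify the ligands responsible.

5. If the sample's area is much larger, report that at least one iron is far from centrosymmetric. This answers the question, so finish without calculating alternative cores.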